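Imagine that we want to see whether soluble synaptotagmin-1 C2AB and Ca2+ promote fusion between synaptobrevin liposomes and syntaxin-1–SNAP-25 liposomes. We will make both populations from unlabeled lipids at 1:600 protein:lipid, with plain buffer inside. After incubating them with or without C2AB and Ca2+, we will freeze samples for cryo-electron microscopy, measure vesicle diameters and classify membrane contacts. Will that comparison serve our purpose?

You may recall that bulk fluorescence assays with C2AB give lower lipid and content mixing signals when the probes are moved from their usual liposomes to the opposite ones. Those assays need both arrangements. But look at our samples: they contain no probes, so there is nothing to exchange. We are examining the membranes themselves.

We therefore freeze starting liposomes and both reactions under matched conditions, score the images blind, and distinguish enlarged vesicles from ones that merely touch. Go ahead with the two populations as planned, and compare their size distributions.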